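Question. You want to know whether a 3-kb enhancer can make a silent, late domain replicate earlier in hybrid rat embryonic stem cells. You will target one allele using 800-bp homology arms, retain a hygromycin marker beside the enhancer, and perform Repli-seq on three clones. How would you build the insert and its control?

Model answer. The marker is a working gene left inside the region being measured. Such a passenger can change its surroundings, and the change gets credited to whatever arrived with it. Here its promoter might advance replication, probably through transcriptional elongation, so an inert enhancer could appear active.

In rat cells this is only a suspicion. In mouse embryonic stem cells, however, mouse PGK driving a short marker can advance a late domain, whereas human PGK rarely shifts timing.

I would therefore use human PGK, confirming its species by sequence. Because it too can advance timing when driving a long gene, I would keep the transcript to about 2 kb, terminate it, and point it away from long genes. The control would carry the cassette alone at the same site, and should match parental timing within replicate variation. If it shifted, I would excise or redesign the cassette.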